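Where does an error go when a model isn't allowed to correct it?

Biologists estimating growth from cell family trees sometimes freeze a roughly clustered tree and refit only its dates. The growth rate can come out far too high, possibly because misplaced cells, which cannot be moved, force divisions to crowd near the start.

Chemists fitting molecular energies sometimes set each atom's baseline from the training average, making free atoms as stable as the molecule. Ordinary tests look good, yet an unsampled barrier can become a dip, probably because the fitted interactions lack a deep binding well. In each case, the free parts appear to bend around the frozen one.

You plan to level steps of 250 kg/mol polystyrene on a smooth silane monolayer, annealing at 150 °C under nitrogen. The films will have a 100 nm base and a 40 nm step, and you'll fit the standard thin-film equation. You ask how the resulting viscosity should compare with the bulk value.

Your equation also has a frozen part, for it allows no sliding at the wall, and a fit can hide such a mistake by shifting its remaining parameter. Zero slip is your tree or atomic baseline, and viscosity is your growth rate or fitted interaction. I suspect it will come out low, tempting you to announce that confinement makes chains more mobile.

Gentle levelling suppresses slip relative to dewetting, but plenty can remain. For polystyrene on amorphous fluoropolymer, the slip length plateaus at 300–350 nm beyond roughly 100 kg/mol. Its scale is monomer size multiplied by monomers per entanglement, and only short chains give tens of nanometres. Evidence on silanes is thin, so measure yours.

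Simply freeing both parameters won't separate them. Please anneal a twin film on bare silicon, fit surface tension over viscosity there with zero slip, and carry that value over to fit only the slip length on silane. Repeat at a second thickness, which should return the same length.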